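Assembly tests are used to judge whether a variant cullin, the scaffold of a complex that tags proteins for destruction, still works. A variant can bind its partners normally yet leave the target intact, probably in part because the complex grips it poorly. Checking an intermediate stage overestimates function whenever the defect lies further along.

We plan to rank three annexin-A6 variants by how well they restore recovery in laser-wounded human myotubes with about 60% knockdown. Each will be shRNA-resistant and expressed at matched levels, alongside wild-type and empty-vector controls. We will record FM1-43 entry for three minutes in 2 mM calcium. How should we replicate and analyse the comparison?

This ranking would rest on an intermediate stage too, and replication cannot reveal failures that occur beyond it.

| Role | Cullin | Annexin |
|---|---|---|
| Encouraging sign | Complex assembles | Dye entry slows |
| Further requirement | Target is captured | Seal is completed and holds |
| Outcome wanted | Target is destroyed | Cell survives |

A defective variant could therefore be ranked as functional. There is also a difficulty specific to this assay: partial knockdown can make about half the traces unclassifiable, probably through variable residual protein. Forcing a cutoff hides that uncertainty. Evidence from other laboratories is mixed, so check your empty-vector group for it.

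Base the analysis on each cell's presence an hour after wounding. Deliver the shRNA about eight hours after differentiation starts, since depleted myoblasts may not fuse. Map targets on gridded glass and rephotograph at one hour, confirming that unwounded neighbours persist with every construct. Collect about 100 cells per construct over five independent experiments, and rank by missing cells divided by all wounded cells, excluding none for an undetermined trace.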